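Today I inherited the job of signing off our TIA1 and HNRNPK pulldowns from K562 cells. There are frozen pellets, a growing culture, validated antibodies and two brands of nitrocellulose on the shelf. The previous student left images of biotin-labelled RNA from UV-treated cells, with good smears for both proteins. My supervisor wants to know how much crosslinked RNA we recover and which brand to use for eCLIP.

Picking the brightest smear would assume that all free RNA passes through nitrocellulose. Some stays, depending on the product. I should allow for about a tenth of the signal, and possibly a fifth or more, though the evidence covers few products.

So the essential addition is cells that never saw UV. For each protein, I will immunoprecipitate from equal amounts of treated and untreated cells, ligate biotinylated cytidine in place of the RNA adapter, and split each pair across both brands. Using one unsaturated exposure, I will measure the region we would cut, subtract local background, and calculate treated over untreated. The reciprocal approximates the UV-independent share.

Below roughly five, I will look closer. Untreated signal that drops on the other brand implicates the membrane, whereas two faint lanes suggest poor crosslinking or recovery.

I must search input libraries for foreign sequences separately, because the less contaminated brand could retain more sample RNA. Before discarding either, I will make libraries on both. If enrichment over size-matched input agrees across brands as closely as between replicates, retention is probably harmless.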